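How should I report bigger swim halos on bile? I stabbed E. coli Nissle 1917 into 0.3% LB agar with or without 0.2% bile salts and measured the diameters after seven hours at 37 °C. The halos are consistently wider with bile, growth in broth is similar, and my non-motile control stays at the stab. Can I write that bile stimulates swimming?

First film cells grown and kept in broth with and without bile, comparing motile fraction and speed (path length divided by time). Even 0.1% bile salts can soften 0.3% agar, so your halos may reflect weaker gel, which neither control excludes. Evidence for softening is only qualitative, so compare how far beads sink in your uninoculated plates.

You can also pre-expose cells, wash gently and immediately stab bile-free plates alongside untreated cells. Read early, since a fading response could be missed. For now, report increased spreading with its cause unresolved.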